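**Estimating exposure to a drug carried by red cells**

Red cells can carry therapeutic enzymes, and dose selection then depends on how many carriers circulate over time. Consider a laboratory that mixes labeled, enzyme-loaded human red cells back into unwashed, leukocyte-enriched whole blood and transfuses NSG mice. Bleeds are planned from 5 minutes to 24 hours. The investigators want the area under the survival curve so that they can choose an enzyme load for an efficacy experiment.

Calculate exposure from recovery against a co-injected tracer. Add about 20 µl of washed, verifiably fluorescent mouse red cells to each dose, and measure the carrier-to-tracer ratio before injection. Match cell doses and body weights, sample a pilot densely from 1 minute, and fix the main baseline at 2–3 minutes. Provided the tracer remains stable, recovery is the ratio in blood divided by the ratio injected. Multiply each sampling interval by the mean of its two recoveries, add the products, and multiply by the enzyme dose. This estimates circulating exposure if the cells retain their cargo.

Setting the 5-minute sample to 100% fails because human cells are already partly sequestered by then. In leukocyte-enriched whole blood they apparently return, so the normalized curve tends to climb above 100% for 2–4 hours without first dipping. If only half the dose was circulating at baseline, exposure is overestimated twofold and the chosen load will be too small.

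No standard correction factor is reliable. Rebound is variable and thinly documented, and loaded cells may behave differently, which the pilot should check.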